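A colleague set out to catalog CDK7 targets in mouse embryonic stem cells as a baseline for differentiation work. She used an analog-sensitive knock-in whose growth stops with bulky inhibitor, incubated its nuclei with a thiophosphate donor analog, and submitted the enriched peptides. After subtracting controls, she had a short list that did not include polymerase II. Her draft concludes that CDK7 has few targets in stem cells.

Using the knock-in alone is customary, but growth inhibition does not establish adequate labeling. Missing polymerase II suggests poor sensitivity, assuming its noncanonical repeats were searched.

She should repeat the experiment with additional tagged, analog-sensitive CDK7 expressed in that line, first confirming elevated protein and co-precipitation of cyclin H and MAT1. Recovery might improve severalfold, though support is limited, so she should compare both lines by thiophosphate ester blot before resubmitting. New hits need validation at normal kinase abundance. Her current list cannot show that CDK7 has few targets.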